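A trawler's transmitter can fall silent throughout a port call. Software that ends trips only when a position lies inside the harbour then joins two voyages into one. The stop must be inferred from speed, distance and the gap.

Similarly, requiring two membrane proteins each to pull down the other excludes real partners, possibly because some separate during capture. Migration together on a native gel supplies other evidence. Both rules require a sign that real cases can lack.

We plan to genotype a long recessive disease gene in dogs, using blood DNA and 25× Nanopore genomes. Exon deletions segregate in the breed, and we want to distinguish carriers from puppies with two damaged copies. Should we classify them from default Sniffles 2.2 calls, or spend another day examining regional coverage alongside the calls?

The first option makes one sign compulsory, so variants lacking it disappear. Our harbour position is a sufficient fall in depth, demanded of deletions over 50 kb. Uneven coverage can obscure it, and an affected puppy could pass as a carrier.

In human genomes, defaults can find one deletion while missing a larger one on the other allele. Suspect this in dogs, and take the extra day.

1. Leave single-call genotypes undetermined until you have plotted depth over the gene and several flanking megabases.
2. Rerun with `--long-del-coverage 1.5`, including a known large deletion if available.
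3. Confirm additions by depth and junction reads, then phase.
4. Assess large gains by depth, as tuning and realignment can leave them uncalled.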